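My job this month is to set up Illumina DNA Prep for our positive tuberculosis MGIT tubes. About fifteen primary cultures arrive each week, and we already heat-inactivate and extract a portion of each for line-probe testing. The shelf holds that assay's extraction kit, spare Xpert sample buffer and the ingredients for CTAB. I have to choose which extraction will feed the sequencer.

The usual choice is CTAB, because alkali denatures DNA and tagmentation needs double strands, but that argument wrongly excludes our line-probe kit, GenoLyse. After purification, its extracts can sequence about as well.

I will ethanol-precipitate the lysate, redissolve it, and clean it with an equal volume of AMPure XP beads. I will skip Xpert buffer, whose extracts can fail despite high yields, and screen by PCR for a roughly 600 bp mycobacterial target. Since the evidence is limited, I will compare libraries, mapping and depth against CTAB on individual cultures, including sparse ones.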